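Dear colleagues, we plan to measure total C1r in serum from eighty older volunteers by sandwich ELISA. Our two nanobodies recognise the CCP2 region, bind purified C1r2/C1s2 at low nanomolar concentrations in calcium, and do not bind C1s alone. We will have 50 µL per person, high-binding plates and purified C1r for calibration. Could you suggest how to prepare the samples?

Thank you for the details. Cross-reaction with the related protease C1s would be the usual concern, but your binders don't recognise it.

What catches our attention is that you are moving probes from the material they were validated on to one where the target is in another state. A recognition site can become covered in such a move, so that the protein seems to vanish. In resin-embedded brain, a standard antibody to the synaptic protein PSD-95 labels surgical tissue but hardly labels autopsy tissue, although other antibodies still find the protein. Possibly its site is altered or masked after death.

Your change of state is assembly. Serum C1r is almost entirely in C1, a calcium-dependent complex that includes the C1q your purified tetramer lacks. Volunteers with tens of micrograms per millilitre could appear to have none.

Tight tetramer binding does not ensure that CCP2 nanobodies will work in serum, probably because C1 covers their epitopes, and a hundredfold dilution alone cannot be trusted to help. We suggest diluting 1:100 in calcium-free PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA to dissociate the complex. Make standards and further dilutions in it, and capture for two hours at 37 °C. As this advice rests on a single pair, first test serum and purified C1r with and without EDTA. If only the serum gains, that indicates unmasking.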